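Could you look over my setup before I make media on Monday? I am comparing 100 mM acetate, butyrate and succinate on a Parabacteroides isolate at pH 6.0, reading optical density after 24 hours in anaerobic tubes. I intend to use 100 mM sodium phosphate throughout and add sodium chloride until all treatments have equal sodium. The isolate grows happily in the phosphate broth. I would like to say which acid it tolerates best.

The most useful change is to test each acid without added phosphate and at several concentrations of it. Buffer that does no harm alone can make a tolerated acid remove most of the growth, and your acid-free check cannot detect that.

1. Prepare the three acids and an acid-free control at 0, 10, 50 and 100 mM phosphate. With three independent cultures, you will need 48 tubes, plus uninoculated blanks for each medium.

2. Adjust each finished medium to pH 6.0. Measure it once sterilized and equilibrated with your gas, and again at harvest.

3. Drop the sodium top-up. Extra salt may itself deepen inhibition, and equal sodium leaves ionic strength unequal. Work out I = ½Σcz² from each ion's molarity and charge, counting counterions and titrant, with base/acid = 10^(pH − pKa) for each dissociation. At 100 mM, acetate or butyrate adds about 0.10 M, succinate 0.25 M and phosphate 0.13 M.

4. Make separate sodium chloride controls matching each acid's ionic strength. If phosphate changes an acid's effect, also try that acid with sodium chloride in place of phosphate at equal ionic strength.

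5. Subtract blanks and divide by the acid-free reading at the same phosphate level. Look for ratios that shift with phosphate, and fit optical density against acid, phosphate and their interaction. Keep ionic strength in another model, because those factors largely fix it.

6. Settle on the lowest phosphate level that keeps pH within about 0.3 units, and confirm that adjacent levels tell the same story. If pH slides, try less sugar, earlier readings or automatic titration first. If levels disagree, present each with its final pH, as drift may be responsible.

The evidence behind this is limited and does not separate ionic strength from osmotic or phosphate-specific effects. Let your own series decide whether even 50 mM is acceptable. MES buffers better at pH 6, but would need the same testing.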